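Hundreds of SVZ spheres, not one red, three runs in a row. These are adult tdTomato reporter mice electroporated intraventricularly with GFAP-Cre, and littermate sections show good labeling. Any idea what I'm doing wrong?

Most likely your red cells aren't the ones making spheres. Even with a GFAP promoter, adult electroporation mainly hits cells in the ependymal layer, while spheres come mostly from activated stem cells and transit amplifying progenitors. The labeled cells make a few neurons in vivo but don't appear to feed those populations, so waiting longer or adding mice is unlikely to help.

Switch to tamoxifen in GFAP-CreERT2 or GLAST-CreERT2 reporters, accepting that deeper astrocytes also recombine, or add adenoviral Cre in culture if any red spheres will do.

Less likely, you may be missing the electroporated patch or killing its cells. Check fluorescence in the dissected tissue, fresh suspension and day three culture. If the tissue isn't red, dissect the anode-facing wall under fluorescence. If dissociation loses the label, use gentle papain digestion. Red cells that stay single or stall at 5 to 10 cells over two weeks support my first guess, so stain your sections for FoxJ1, GFAP and EGFR, expecting mostly FoxJ1-positive cells.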